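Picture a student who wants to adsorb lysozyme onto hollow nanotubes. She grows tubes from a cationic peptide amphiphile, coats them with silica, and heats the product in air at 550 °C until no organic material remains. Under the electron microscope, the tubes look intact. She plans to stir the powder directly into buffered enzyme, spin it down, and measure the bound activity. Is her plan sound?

You may remember that peptide supports cause trouble when they bring along unassembled molecules that inhibit the enzyme. Then fresh powder can perform worse than aged powder, and we assemble and wash before loading. But think about her furnace. The peptide has burned away, leaving silica, so there is no monomer to remove. She should go right ahead: mix powder with enzyme, allow binding, centrifuge, rinse, and assay. Dividing the pellet's total activity by that of an equally treated soluble control gives her the recovery.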